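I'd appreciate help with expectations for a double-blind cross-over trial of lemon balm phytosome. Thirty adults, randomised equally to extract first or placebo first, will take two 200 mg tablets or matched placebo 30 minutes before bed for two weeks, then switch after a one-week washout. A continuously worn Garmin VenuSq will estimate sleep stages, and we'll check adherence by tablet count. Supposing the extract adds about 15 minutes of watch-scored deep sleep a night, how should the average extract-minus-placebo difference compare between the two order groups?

If I imagine this trial misleading me despite good tablet counts and intact blinding, I first suspect carryover, which neither check can see. Lingering benefit would improve placebo sleep only in the extract-first group, shrinking its difference. To lose even five minutes, though, a third of the benefit would have to persist on average through days 8–21 after the last dose. Lemon balm constituents such as rosmarinic acid clear over hours, and a phytosome mainly improves absorption. Lasting changes in sleep habits are possible, but I doubt they would be that large.

I also wonder about drift between periods, as people settle into the study. A three-minute improvement in the second period would give differences of about 12 minutes for extract first and 18 for placebo first. I see no particular reason for large drift here, and equal allocation cancels it in the overall estimate.

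I therefore expect about 15 extra minutes of watch-scored deep sleep in both order groups, with no meaningful systematic difference between them. With fifteen people each, the observed means could differ by several minutes or more by chance. I would keep the one-week washout and use the usual analysis with treatment and period terms.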